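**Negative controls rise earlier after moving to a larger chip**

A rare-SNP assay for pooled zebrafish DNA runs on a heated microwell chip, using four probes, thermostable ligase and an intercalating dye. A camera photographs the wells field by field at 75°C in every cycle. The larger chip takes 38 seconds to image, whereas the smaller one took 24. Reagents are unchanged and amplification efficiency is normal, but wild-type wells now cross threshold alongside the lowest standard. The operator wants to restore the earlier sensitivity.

**Likely cause.** Blaming contamination or the chip surface straight away overlooks the 14 seconds added to every cycle. Imaging time is also reaction time. Ligase appears to join transiently bound probes even 5–10°C above their predicted Tms, and these products then multiply. An extension of around ten seconds can raise both assay limits roughly threefold while efficiency looks healthy.

**Remedy.** Image fewer fields, reduce exposure or remove settling delays until the hold is as short as stable readings permit. Make sure the heater program is shortened too. If all four probes are long, trim one on each strand to a Tm of 65–67°C, against 69–70°C for its partner. Keep the product's Tm at least 10°C higher.

**Verification.** This explanation has had little testing, so confirm it by running both timings on the same chip type, each with standards and about 25 wild-type samples. Fit Ct = a + b × log10(frequency). From the wild-type mean m and standard deviation s, calculate 10^((m − k × s − a)/b), using k = 3 for detection and k = 10 for quantification. Both values should fall with faster imaging.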